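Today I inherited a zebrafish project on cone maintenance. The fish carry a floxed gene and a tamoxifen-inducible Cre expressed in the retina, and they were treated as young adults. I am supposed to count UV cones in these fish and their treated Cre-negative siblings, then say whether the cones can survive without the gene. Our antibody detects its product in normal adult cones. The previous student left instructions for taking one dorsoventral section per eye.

Before following those instructions, I need to know where this Cre worked. I am thinking of mouse Rx-cre, where deletion can be complete nasally yet mosaic elsewhere. There, dorsoventral sections pick up escaped cells, and the answer is to cut nasotemporally and report nasal retina on its own. That pattern rests on one mouse colony and cannot tell me which region to trust in fish.

So I will make my own map. I will mark the eyes before removal, log left and right, and stain oriented wholemounts for the protein. I will choose the best-deleted region before looking at cone numbers, then count it alongside the same region and eccentricity in siblings. Mosaic regions will be listed separately, since deletion in half the cones would show only about half of a cell-autonomous loss.

I also want the protein stain on the remaining UV cones. Any that still have it say nothing about survival without it, whereas negative ones do. Should deletion prove uniform, the old section plane will be fine.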